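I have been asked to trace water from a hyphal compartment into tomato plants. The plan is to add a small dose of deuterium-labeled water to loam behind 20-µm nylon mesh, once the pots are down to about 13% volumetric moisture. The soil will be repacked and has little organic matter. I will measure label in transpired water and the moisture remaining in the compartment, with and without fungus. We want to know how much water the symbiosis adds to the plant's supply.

The label will tell me where water came from, but not whether it would have arrived anyway without a partition. In quartz sand at 11–12%, I could count on free passage through the mesh. In drying loam, mesh impedes flow even with soil snug on both sides. My controls could be artificially deprived, and extra label with fungi might only reflect flow being restored.

So I need replicate fungus-free cores, some with mesh at mid-height and some without, carrying tensiometers 1.25 cm above and below that plane. I will dry them at comparable evaporation rates across my range, including the moisture after dosing. A bigger potential difference with mesh means a barrier. The retention curve will convert the lower readings into expected compartment moisture for both arrangements at each treatment's pot moisture. My controls should land on the prediction with mesh.

Those baselines describe water content, so they won't directly correct my isotope values. If I find a barrier, I will report depletion against both and describe the deuterium difference as specific to this apparatus.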